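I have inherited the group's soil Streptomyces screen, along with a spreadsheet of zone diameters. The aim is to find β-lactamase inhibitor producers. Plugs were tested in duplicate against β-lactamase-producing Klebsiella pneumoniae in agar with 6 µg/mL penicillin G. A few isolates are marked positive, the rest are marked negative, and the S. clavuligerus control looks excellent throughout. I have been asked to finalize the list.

What catches my eye is that every negative rests on one low penicillin dose. Six µg/mL works for strong clavulanic acid producers, but a partly inhibited enzyme can probably still clear that little drug and save the lawn. At 60, the same inhibition may produce an obvious zone. The excellent control only tells me that strong producers show up, and duplicates would miss a weak one twice.

So my main job is to retest the negatives at 0, 6 and 60 µg/mL side by side. With penicillin G stock at 60 mg/mL, I need 0, 10 and 100 µL per 100 mL of agar. I will include the old positives, since they never had a penicillin-free plate.

I will take fresh plugs from soy agar at days 7–8, with earlier and later samples in case production is brief. I will stay with solid cultures, because activity on agar need not appear in broth.

Before reading anything, I want an unbroken lawn at 60 and no clearing around sterile plugs. If growth is patchy, I will titrate down to the highest dose that gives an even lawn. I should also ask whether anyone has a weak producer to lend me.

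An isolate that clears at 6 and 60 but not at 0 becomes a candidate. One that clears only at 60 probably has a weaker or less abundant inhibitor. Anything clearing at 0 makes an antibiotic, possibly with an inhibitor hidden underneath. For the remainder I will write "not detected," plus medium, age and doses.

I will extract hits in methanol, as ethyl acetate could lose polar inhibitors, and check for blocked nitrocefin hydrolysis by cell-free Klebsiella extract against a solvent control. Naming clavulanic acid will take separate HPLC of imidazole-derivatized aqueous extracts.

The evidence behind 60 is slim, and I cannot predict how many entries will change. My own plates will have to tell me.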